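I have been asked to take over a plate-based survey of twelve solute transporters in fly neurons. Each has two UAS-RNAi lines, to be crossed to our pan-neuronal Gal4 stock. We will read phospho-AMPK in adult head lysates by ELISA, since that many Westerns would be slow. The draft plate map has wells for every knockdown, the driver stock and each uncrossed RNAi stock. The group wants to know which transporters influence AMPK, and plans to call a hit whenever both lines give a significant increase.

Scored as drafted, this survey could return twelve hits without one transporter being involved. Neuronal expression of a hairpin can roughly double or triple phospho-AMPK in heads even if it has nothing to silence. None of my reference wells contains flies with a driven hairpin. The two-line rule gives no protection either, because it guards against sequence-specific off-targets, and both lines could share this rise. Changing to ELISA won't remove something already in the lysate.

What I need above all is a different denominator. I'll order a luciferase hairpin in the library's vector, hairpin format, background and insertion site, and cross it to our driver. The empty-site stock is handy, but expresses no hairpin. I'll also drive three hairpins against genes unrelated to AMPK to gauge scatter among lines, remembering that they might have real effects. The driver-only and undriven wells stay.

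All the crosses should be reared side by side, with the control set on every plate. Each lysate needs readings for phospho-AMPK, total AMPK and protein input.

After normalizing, I'll divide luciferase by driver-only to size the artifact, then divide each knockdown by luciferase to estimate the transporter's contribution. The latter gets the statistical test and confidence interval. A hit must clearly exceed the range of the control hairpins. Anything inside it goes down as unsupported, though still possible.

I shouldn't borrow a fixed threefold cutoff. Support for that figure is limited and relies on tubulin-normalized signals, so our driver and a phospho-to-total ratio could give something else. The first plate will let me check.

Survivors will then need a mutant or neuronal CRISPR. An RNAi-resistant rescue would also serve, provided I keep the hairpin on and equalize the number of UAS transgenes.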